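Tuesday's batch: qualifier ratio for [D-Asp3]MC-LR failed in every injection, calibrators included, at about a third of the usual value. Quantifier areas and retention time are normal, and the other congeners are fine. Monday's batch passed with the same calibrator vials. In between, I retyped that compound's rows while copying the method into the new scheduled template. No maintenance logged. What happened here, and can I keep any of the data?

Most likely the qualifier row was mistyped. Compare it with Monday's, using the method stored in Tuesday's data files:

- Check collision energy first, since a wrong or default value weakens just that transition.
- Next check both masses, as a small error loses signal.
- If those match, check the other voltages and whether the scheduled window clips the qualifier.

Correct it and inject one calibrator, falling back on Monday's method if necessary.

Keep the other congeners. The [D-Asp3]MC-LR concentrations should also stand if QCs pass, but confirmation is weaker. If your SOP allows, use Tuesday's calibrator ratio, provided the fragment is correct and the ratio steady, and document the deviation. Otherwise, reinject the positives with fresh calibration, including any with a quantifier peak but no qualifier.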